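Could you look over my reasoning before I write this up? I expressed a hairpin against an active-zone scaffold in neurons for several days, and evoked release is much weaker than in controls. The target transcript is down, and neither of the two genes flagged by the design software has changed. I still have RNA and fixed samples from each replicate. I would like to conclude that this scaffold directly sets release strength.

First measure the scaffold's functional partners as primary readouts. Prolonged knockdown can lower their mRNA and protein nearly as much as targeting them would, and sequence-based predictions cannot reveal that. The evidence comes from one fly neuron class, so test your own system.

Run reference-normalized qPCR for every close partner whose loss could weaken release, especially priming factors and calcium channels. Treat each as unresolved or reduced unless its confidence interval rules out a meaningful drop. Confirm drops by synaptic staining. If one falls, describe a combined perturbation, and restore that partner before claiming a direct role.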